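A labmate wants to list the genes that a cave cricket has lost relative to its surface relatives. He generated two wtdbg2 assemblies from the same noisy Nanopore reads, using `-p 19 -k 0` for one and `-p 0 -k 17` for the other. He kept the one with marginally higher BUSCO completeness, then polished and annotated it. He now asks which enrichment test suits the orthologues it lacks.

Some of those apparent losses may be sitting in the discarded assembly. Ordinary and homopolymer-compressed seeds can recover different genes even when BUSCO totals nearly match. Before testing enrichment, he should compare BUSCO identifiers between equally polished drafts, align them, and search the rejected one for his missing orthologues. If it contributes genes or joins, he should apply quickmerge with the more complete draft as query, retaining the result only if completeness and contiguity improve without excess duplication or length. He can then polish, reannotate and check the remaining absences against the reads.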